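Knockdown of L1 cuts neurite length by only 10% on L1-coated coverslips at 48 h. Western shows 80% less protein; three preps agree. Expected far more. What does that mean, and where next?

My best bet is that much of the growth on your coverslips doesn't need neuronal L1. If the L1 sits on polylysine, that alone supports outgrowth, and L1 can also engage integrins. Even bare glass can support growth, apparently through proteins the cells shed, though evidence is mixed, so check in your cultures. Three agreeing preps make the small effect credible, but don't show that L1 is dispensable.

Next likeliest is that the knockdown is too late or incomplete. Neurites may do much of their growing before the protein falls, and the remaining 20% may suffice on a dense coating. You could also be preferentially measuring cells that escaped knockdown, if depleted ones detach or never extend neurites.

I'd first compare control and knockdown neurons on L1, the underlying coating alone (plus Fc if you use L1-Fc), bare glass, and laminin as a specificity control. If L1 barely improves control growth, it may be inactive or masked by background. Try fresh protein, presented on nitrocellulose or captured with anti-Fc. If background stays high, tether His-tagged L1 to nickel-NTA on glass passivated with polyethylene glycol (PEG), checking that PEG alone stays cell-free for the full 48 hours.

If L1 gives a large boost that survives knockdown, allow three or four days for depletion, replate onto roughly 1, 3 and 10 µg/mL L1, and measure at 16 to 24 hours.

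Stain surface L1 before permeabilising and plot it against length per cell, remembering that the antibody may also see your coating. Count attached cells and those without neurites too.

If thoroughly depleted cells still grow well, test integrins with a β1-blocking antibody, and use a knockout to settle whether residual L1 is enough.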